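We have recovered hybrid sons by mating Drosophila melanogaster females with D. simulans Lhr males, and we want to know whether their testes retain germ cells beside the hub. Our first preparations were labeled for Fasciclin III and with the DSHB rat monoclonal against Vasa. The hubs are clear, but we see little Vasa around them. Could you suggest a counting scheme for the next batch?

Base the count on a Vasa antibody validated in both species. The one you used binds the melanogaster protein but misses the simulans protein. In hybrid ovaries, the earliest germ cells can display only simulans Vasa and so go unseen. Whether this also happens in testes is unsettled, and your next batch can answer that.

1. Confirm that a polyclonal labels germ cells beside the hub in males of each parental species.
2. Stain hybrid testes with both antibodies, optimizing detection at the hybrid apical tip in case the signal is weak.
3. Among tips labeled by the polyclonal, find the proportion with no monoclonal signal. This estimates your original miss rate.
4. Examine apparently vacant tips with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes. Require hub contact and a spectrosome to call a germline stem cell.
5. Give occupied tips over all tips examined, along with the antibody and your selection criteria.

Real depletion is plausible, but your current images establish only that little melanogaster Vasa is detectable near the hub.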